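Is an enzyme uninhibited just because nobody added inhibitor? Human UDP-glucose dehydrogenase made in E. coli carries an inhibitory bacterial metabolite through ordinary purification. Its slow start looks intrinsic until an alkaline borate wash removes the passenger. Any apparently inborn property may likewise be owed to something that came along with the sample.

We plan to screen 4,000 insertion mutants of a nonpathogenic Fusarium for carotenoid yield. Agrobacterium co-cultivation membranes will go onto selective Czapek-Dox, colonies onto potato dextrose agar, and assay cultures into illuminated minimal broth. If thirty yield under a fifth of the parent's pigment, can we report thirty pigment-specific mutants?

Their ability to grow on minimal medium will have been judged in a mixture, where borrowed abilities look like a strain's own. Accompanying bacteria and untransformed hyphae possibly donate nutrients, much as E. coli donates inhibitor. Mutants that later starve would inflate our count.

Minimal-medium selection therefore doesn't exclude auxotrophs, and a yield screen enriches for them. Because these suspected donors are alive, washing alone won't do.

1. Isolate single spores on rich medium and confirm that bacteria are absent.
2. Spot equal numbers of washed spores, well separated, on rich, antibiotic-free Czapek-Dox and assay media. Include the parent.
3. Score diameter and density after a week.
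4. Give strains that flourish only on rich medium pooled, then single, nutrients. Count separately those whose biomass and pigment both recover.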